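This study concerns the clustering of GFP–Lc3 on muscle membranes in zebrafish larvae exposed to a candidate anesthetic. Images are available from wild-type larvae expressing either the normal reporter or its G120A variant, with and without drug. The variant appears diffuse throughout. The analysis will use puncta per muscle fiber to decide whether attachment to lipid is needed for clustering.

The deciding comparison will test each reporter separately in atg5-deficient larvae, verified to lack Lc3-II, alongside wild types. Wild-type images alone are insufficient because endogenous lipidated Lc3 may exclude G120A. That explanation is untested, and its relevance to fish is uncertain. For each reporter and genotype, we will calculate drug minus vehicle puncta per fiber. Membrane recruitment of both reporters in deficient larvae will show that lipidation is dispensable. A response restricted to the normal reporter in wild types will support a requirement, provided the target membranes persist in deficient larvae.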